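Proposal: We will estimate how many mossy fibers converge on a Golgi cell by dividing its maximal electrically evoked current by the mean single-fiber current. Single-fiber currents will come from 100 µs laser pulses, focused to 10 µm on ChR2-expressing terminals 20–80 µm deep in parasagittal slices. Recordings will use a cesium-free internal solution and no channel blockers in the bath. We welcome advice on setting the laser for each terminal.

Review: The two halves of this ratio are triggered differently, and the denominator comes from driving the output structure directly. In that arrangement, a stimulus that only just works can produce a fraction of the normal response.

The tempting choice is to turn the laser down to 50% failures. Yet an electrode sends a complete spike into a resting terminal, whereas weak light probably depolarizes it slowly and releases about one vesicle. Successes can then be late, variable in timing and only about 40% of unitary size. Ten converging fibers would be counted as twenty-five. Not every lab finds this, so the proposal should include a test.

I recommend a full energy series at every terminal, with 80–100 trials per level and a detection window of at least 10 ms. One setting won't do, since the energy needed can vary twentyfold, probably with depth and expression. Use the lowest energy where success amplitude and failure rate are both flat and timing is tight, accepting that about 15% failures may remain. Early growth in amplitude need not mean a second fiber, though another step after the plateau is suspicious. Verify isolation by moving the spot in 2 µm steps, and put only plateau responses in the denominator.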